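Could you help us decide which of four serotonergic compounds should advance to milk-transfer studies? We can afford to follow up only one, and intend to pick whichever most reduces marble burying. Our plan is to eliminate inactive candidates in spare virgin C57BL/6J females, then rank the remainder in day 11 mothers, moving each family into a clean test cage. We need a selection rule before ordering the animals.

Rank all four in mothers tested alone. With pups, counts sit near one in 20 regardless of cage, so your candidates would tie. Drop the virgin screen, because repeated low-dose citalopram can look inactive there yet bring separated dams close to that floor.

Keep litters warm in another room, acclimate dams for 30 minutes, and score a 20-minute session. Since evidence is limited, first confirm that separation raises burying in your untreated mothers. Then advance the compound giving the largest reliable decrease against separated vehicle controls without impairing rotarod performance or activity.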